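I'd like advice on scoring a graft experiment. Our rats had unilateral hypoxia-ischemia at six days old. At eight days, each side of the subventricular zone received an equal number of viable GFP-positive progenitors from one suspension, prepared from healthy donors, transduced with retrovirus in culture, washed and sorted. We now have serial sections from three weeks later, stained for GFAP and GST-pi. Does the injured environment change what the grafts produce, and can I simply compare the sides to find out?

A conventional retrovirus marks only the dividing cells it can reach, so the starting number of labeled cells depends on the population present at infection. When virus is put into the ventricles soon after hypoxia-ischemia, progenitor loss can leave the injured side with fewer founders from the outset.

Your cells were infected in a dish and then delivered in equal numbers from a single suspension. Depletion of the host's progenitors had no influence on how many were labeled or what kind they were. Go ahead with the direct comparison, with no adjustment for initial labeling.

Confirm graft placement, then sample sections at regular intervals through the full spread of each graft. Estimate total GFP cells and score them as GFAP-positive, GST-pi-positive or unclassified. Present numbers and percentages, pairing the hemispheres and treating each rat as one replicate.

A consistent difference can be attributed to the environment the cells entered. As with any graft, that effect may involve engraftment, survival, proliferation or differentiation.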